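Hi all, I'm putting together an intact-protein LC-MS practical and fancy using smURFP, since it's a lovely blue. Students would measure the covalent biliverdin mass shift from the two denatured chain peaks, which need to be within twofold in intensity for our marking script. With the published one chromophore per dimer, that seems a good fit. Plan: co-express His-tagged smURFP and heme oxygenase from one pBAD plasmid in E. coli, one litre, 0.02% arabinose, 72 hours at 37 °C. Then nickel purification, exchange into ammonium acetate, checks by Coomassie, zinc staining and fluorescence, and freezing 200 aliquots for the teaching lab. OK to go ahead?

One biliverdin per dimer would give equal amounts of modified and unmodified chain, about 583 Da apart. That separation is easy to resolve on a protein this small, and the thioether linkage should survive denaturing LC-MS. Nickel purification and ammonium acetate exchange are also sensible for the purpose.

Your script, however, needs roughly a third to two thirds of the chains to carry biliverdin, assuming the two forms ionise similarly. The stoichiometry you quote does not guarantee that loading in your culture. Occupancy depends on how much heme the cells make, how well the oxygenase converts it, and how much smURFP is competing for the product. An overexpressed protein can outrun that supply, and aeration in a litre culture matters because the oxygenase needs oxygen. The long incubation may help, but you could still end up with mostly empty chains, which the nickel column will collect along with the loaded ones.

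Would your checks notice? Coomassie shows total protein and is unlikely to resolve the two forms cleanly. Zinc staining shows that some chromophore is covalently attached, and fluorescence shows that some holoprotein has formed. A batch with only one chain in ten modified could pass all three and look a lovely blue, then give every student a nine-to-one peak ratio. That is a risk rather than a certainty, but it would be expensive to discover after filling 200 tubes.

So grow and purify as planned, but run one sample through the actual class LC-MS method and marking script before aliquoting. If the ratio sits comfortably within twofold, freeze the lot. If the modified peak is too weak, incubate the pool with added biliverdin, remove the free pigment during buffer exchange, and remeasure. In the less likely event that it is too strong, blend in protein expressed without the oxygenase. Fill the tubes once the pooled material passes the script.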